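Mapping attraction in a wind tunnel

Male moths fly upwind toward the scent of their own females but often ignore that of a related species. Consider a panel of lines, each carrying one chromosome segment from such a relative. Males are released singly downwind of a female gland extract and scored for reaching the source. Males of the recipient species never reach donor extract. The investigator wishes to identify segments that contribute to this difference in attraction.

One segment may alter preference yet leave donor extract unacceptable, so screen with an intermediate stimulus, such as F1 female extract. Pilot it first, as its usefulness in moths cannot be assumed: it must contain the donor cue, attract recipient males occasionally, and beat recipient extract among donor males. Split each line between F1 and recipient extracts, and subtract the recipient response rate from the F1 rate. Seek positive differences using Holm-corrected Fisher's exact tests. Take other lines as the reference, because carriers may respond less to everything than segment-free males do.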